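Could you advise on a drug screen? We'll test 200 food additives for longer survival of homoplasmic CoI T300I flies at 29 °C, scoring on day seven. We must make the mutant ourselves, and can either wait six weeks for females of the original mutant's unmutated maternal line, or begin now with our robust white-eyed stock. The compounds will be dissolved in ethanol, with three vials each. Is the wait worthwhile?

Your screen relies on a baseline borrowed from another lineage. A mutation's known severity can be the joint work of that mutation and an innocent-looking variant that happened to travel with it. Reproduce only the named change, and there may be no defect left to treat.

In your case, the travelling companions are the other genes on the mtDNA. With the white-eyed donor, untreated mutants will probably be alive on day seven, so even an excellent compound could show no benefit. If you relied on the published lifespan for comparison, nearly everything would look like a hit.

Wait for the original line. Death within five days at 29 °C requires both T300I and leucine at position 109 of CoIII, a second mitochondrial subunit. Most stocks, standard white-eyed flies among them, have proline there, which leaves the mutant with an essentially normal lifespan. Crossing to the right males later won't supply the leucine.

When the females arrive, check their whole mitochondrial coding region against the original, including homoplasmic leucine 109. Bring in all transgenes through males, verify both sites after selection, and backcross mutant and donor to one nuclear background. Run a few ethanol-only vials of each, and order the compounds once those mutants die on schedule.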